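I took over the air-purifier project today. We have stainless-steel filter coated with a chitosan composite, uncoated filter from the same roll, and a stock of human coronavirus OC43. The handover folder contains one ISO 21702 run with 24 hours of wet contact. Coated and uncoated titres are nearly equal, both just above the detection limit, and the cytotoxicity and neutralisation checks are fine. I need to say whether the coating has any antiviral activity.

What bothers me is how little virus survived on the uncoated filter. I would expect OC43 to lose up to about a log overnight on plastic, but wet steel filter can take away roughly four more. Matching that would hardly make our coating inactive.

I'll rerun with three empty sterile plastic dishes given the same inoculum, film, incubation and recovery, plus bare filter recovered immediately (U₀). With mean log₁₀ titres per cm² for plastic (P), uncoated (U) and coated (C), I can separate decay, U₀ − P, from the steel's effect, P − U. I'll report U − C as usual and flag P − C as a nonstandard figure for the whole article, exposed steel included.

If U falls well below P, I need conditions where steel does little. I'll leave 75 µL on 2.5 cm squares and on plastic, uncovered in the cabinet until dry, about three hours, then recover and titrate. Support for this rests on one filter material, so I must see U staying near P before I credit U − C to our coating.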